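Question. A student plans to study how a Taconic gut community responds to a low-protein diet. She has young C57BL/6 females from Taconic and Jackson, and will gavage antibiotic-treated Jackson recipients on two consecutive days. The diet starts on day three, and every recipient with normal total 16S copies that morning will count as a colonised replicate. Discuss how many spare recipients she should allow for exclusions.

Model answer. The inclusion rule tests a preliminary condition, whereas the analysis assumes a completed process. Such rules admit failures, because early stages can proceed normally when later ones do not. Cytomegalovirus treated with an entry inhibitor can bind cells normally on ice yet be poorly retained at body temperature, possibly because the cold assay registers only tethering.

Here nearly every mouse will pass, although donor communities will be incomplete. She will seem to need almost no spares while overcounting valid replicates, and extra animals cannot remove that bias.

Total load normalises about four days after antibiotics, with or without transfer. Donor-like composition takes about a week after gavage but about a day with co-housing. She should pair each recipient with one untreated Taconic female, or else delay the diet at least a week. Inclusion should require near-donor counts of donor-specific variants and few native ones, judged against both colonies and an antibiotics-only group. The number of spares should come from the failure rate in a pilot scored that way. Each transfer direction needs its own estimate, because gavage can fail outright in one, and co-housing has not been shown to prevent this.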